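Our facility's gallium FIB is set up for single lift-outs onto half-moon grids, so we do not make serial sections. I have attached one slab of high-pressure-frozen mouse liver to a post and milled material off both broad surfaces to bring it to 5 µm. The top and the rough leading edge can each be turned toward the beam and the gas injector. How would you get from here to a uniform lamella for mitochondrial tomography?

Your trimming has left the slab with an exposed top, just like a fresh serial section. Smoothing the leading edge now would probably print the top's roughness onto it, giving a patchy coating and curtains during thinning. A weaker beam does not adequately prevent this.

Begin by giving the top a thin organometallic platinum cap, with that surface perpendicular to the injector. Try 20 seconds. Then aim the ion beam straight down through the cap and polish the leading face with a 30 kV, 1 nA cleaning cross-section, set about 4 µm deep. Should the face look furrowed, see whether the cap has worn through. When it is smooth, move to your milling angle and give the face about 60 seconds of platinum. Step the current down as you thin, reaching 150–200 nm at 50 pA.

I am extrapolating from qualitative experience with serial root sections, and reports from other facilities are inconsistent. Use a practice slab to adjust the times for your injector, and verify by cryo-TEM that the front layer has no voids with streaks trailing from them.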